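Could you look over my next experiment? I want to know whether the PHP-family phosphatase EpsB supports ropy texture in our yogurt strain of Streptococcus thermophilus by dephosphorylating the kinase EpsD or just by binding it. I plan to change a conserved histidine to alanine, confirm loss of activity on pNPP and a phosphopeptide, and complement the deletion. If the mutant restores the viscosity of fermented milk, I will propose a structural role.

Test the mutant on EpsD itself first. Php1 H64A looks dead on both of your substrates yet dephosphorylates its partner kinase in vitro, so your rescue could reflect residual catalysis.

Make several active-site mutants and incubate each with phosphorylated EpsD, beside a no-enzyme control, under conditions where wild type removes the phosphate. Blot for phosphotyrosine and total EpsD, and divide each phosphotyrosine-to-EpsD ratio by the no-enzyme ratio. Reject mutants that remove phosphate. Run the viscosity experiment, alongside wild type, with one whose value stays near one.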